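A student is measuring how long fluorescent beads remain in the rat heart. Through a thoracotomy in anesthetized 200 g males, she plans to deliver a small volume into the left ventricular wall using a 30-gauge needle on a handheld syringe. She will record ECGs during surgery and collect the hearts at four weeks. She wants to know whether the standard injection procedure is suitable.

A needle tends to stick in myocardium when electrosurgical current heats the tissue and coagulates it onto the metal.

**1. When does this call for a different instrument?**

It does so during ablation of the rat AV node, where withdrawing a stuck needle can cause fatal hemorrhage. There, a polished 0.8 mm blunt tip is rested between the fat pad and aorta, since a 2 mm tip usually catches the vessel. Laboratories have had mixed results, so anyone adopting that technique should pilot it.

**2. Does the same concern apply to this student?**

It does not. Her needle is attached to a syringe and carries no current, so nothing cooks tissue onto it. She also needs to enter the wall to place the beads.

**3. What should she do?**

She should inject as planned, entering at a shallow angle away from visible coronary vessels and delivering the volume slowly. After withdrawal, she should press gently with a swab and confirm that any ordinary puncture bleeding has stopped before closing.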